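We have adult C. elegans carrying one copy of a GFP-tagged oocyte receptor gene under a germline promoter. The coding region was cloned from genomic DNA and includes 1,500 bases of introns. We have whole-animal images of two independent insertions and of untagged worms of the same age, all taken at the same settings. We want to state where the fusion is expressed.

Start with how a cell comes to glow. Transcription responds to the promoter and to enhancers anywhere in the construct. Narrowing the promoter's pattern by translational control can only remove tissues, so it misses any that introns add. Intronic GATA-factor sites could add the intestine, although that mechanism is unproven.

Scan both intron strands. With about L positions per strand and match probability p, chance yields 2Lp hits. If p is 1/1,000, these introns give about three, so hits merely nominate a tissue.

Now consider the image. Tagged gut intensity is T = A + S, where A is autofluorescence and S is fusion signal. Calling the glow autofluorescence assumes that S is zero. Untagged worms measure A alone, so estimate

S = mean(tagged gut) − mean(untagged gut).

Because A varies between animals, judge S against the spread among controls. If it stands clear, is specific to the GFP channel and appears in both insertions, report probable intestinal signal alongside any oocyte signal. Finding transgene RNA in the gut would then distinguish local expression from imported protein.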